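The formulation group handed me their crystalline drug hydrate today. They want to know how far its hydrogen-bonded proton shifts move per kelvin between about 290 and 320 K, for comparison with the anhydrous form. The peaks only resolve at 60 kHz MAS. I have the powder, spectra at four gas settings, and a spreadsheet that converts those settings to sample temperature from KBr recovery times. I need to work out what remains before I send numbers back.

Every slope I report depends on the temperature span, and so far that rests on T1 alone. Near 300 K, T1 moves only about 0.5% per kelvin, so a 2% error costs me 4 K. My warmer points also exceed its calibration, which ends near 296 K. It could differ from the KBr shift by about 10 K and overstate my span by half, leaving the slopes a third too small. Agreement with the gas settings would prove nothing, since the sample's offset can vary. Other labs' experience is mixed, so I have to test this probe.

First, I will reproduce all four settings at 60 kHz with the original gas flows, letting each stabilize.

Second, I will take both ⁷⁹Br measurements. With T1 in seconds and T in kelvin, I solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. For the shift in ppm, I use T = T_ref − (δ − δ_ref)/0.025, which needs a slow-spinning anchor at a known temperature and a correction for field drift.

Third comes the deciding measurement, which must be independent of KBr. My powder has no liquid water or DSS, so I will seal neat methanol in a rotor. Its hydroxyl–methyl separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ², valid from about 180 to 330 K. Drift cancels in that difference.

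Fourth, I will compare absolute readings and then spans, because one can agree without the other. If either KBr span falls within 1–2 K of methanol's, I will use methanol. I won't average in a dissenting scale.

Finally, my report will name the thermometer and list the discrepancies. If no two agree, the group gets the range of slopes across all scales. Anything I send earlier is provisional. I will also note that separate standards miss radiofrequency heating in the powder itself, and that my corrections apply only to this setup.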